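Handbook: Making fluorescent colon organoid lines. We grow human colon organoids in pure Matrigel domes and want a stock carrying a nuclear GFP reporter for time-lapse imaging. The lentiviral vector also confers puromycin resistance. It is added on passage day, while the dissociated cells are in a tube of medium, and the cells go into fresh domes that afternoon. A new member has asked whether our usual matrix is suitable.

Keep the usual Matrigel. It blocks labeling when lentivirus is added above a gel that has already set, and that job calls for mixing it 1:1 with 0.5 wt% alginate microgels before embedding. Here the vector meets the cells in suspension, so there is no gel to cross.

1. Wash away residual Matrigel during dissociation, so that the cells are freely exposed.
2. Incubate the suspension with vector at the dose and time established for the line. Keep a vector-free aliquot to show background fluorescence and to check selection.
3. Wash the cells, embed them in pure Matrigel, and let it set at 37 °C. The vector has already reached them, so adding microgels would not improve labeling.
4. Allow a few days for expression, then apply puromycin until the vector-free cells have died. This removes untransduced cells that would make the line patchy.
5. Check GFP within individual organoids before expanding and freezing the stock, because a fluorescent organoid can still contain unlabeled cells.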